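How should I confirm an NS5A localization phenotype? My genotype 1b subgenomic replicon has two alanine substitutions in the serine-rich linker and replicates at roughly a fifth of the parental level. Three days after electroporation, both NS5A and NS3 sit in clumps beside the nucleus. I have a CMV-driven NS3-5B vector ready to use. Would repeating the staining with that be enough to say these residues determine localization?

It would help, but either outcome needs checking during replication, because plasmids and replicons can disagree. Image your replicon beside its parent and two unrelated mutants, perhaps in domain II, that are also fivefold down. Verify the match using day-three luciferase divided by four-hour luciferase, relative to the parent, and confirm similarly reduced viral protein. Compare distances from puncta to the nuclear edge. Normal-looking controls mean low replication alone cannot explain your clumps, while clumped controls leave specificity unproven. Labs report mixed results, so check that yours hold on repetition.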